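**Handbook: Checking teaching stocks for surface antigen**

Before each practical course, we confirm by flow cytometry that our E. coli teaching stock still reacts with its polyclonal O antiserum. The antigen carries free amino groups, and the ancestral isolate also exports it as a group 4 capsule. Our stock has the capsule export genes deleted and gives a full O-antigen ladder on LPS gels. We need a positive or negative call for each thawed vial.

Routine live staining has one relevant flaw: it can underestimate loose capsule on deep-rough cells, which therefore get dilute formalin before washing. This stock's antigen is linked to LPS, so the routine applies unchanged.

1. Wash live cells in PBS, since anchored O antigen stays attached.
2. Incubate with antiserum and then fluorescent secondary, each for an hour in the cold, washing after each to remove unbound antibody.
3. Run an antigen-negative strain alongside to define background, and pass vials that stain clearly above it.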